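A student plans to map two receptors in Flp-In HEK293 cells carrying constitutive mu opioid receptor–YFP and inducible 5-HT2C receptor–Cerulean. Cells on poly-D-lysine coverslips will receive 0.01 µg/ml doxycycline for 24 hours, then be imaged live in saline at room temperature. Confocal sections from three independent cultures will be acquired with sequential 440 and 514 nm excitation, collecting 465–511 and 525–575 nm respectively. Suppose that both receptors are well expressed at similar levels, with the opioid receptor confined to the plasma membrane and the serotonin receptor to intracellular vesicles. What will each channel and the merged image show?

Each detector simply counts photons in its window, so I ask what the cyan channel would show with no serotonin receptor present. Could YFP draw a false cyan rim? At 440 nm it is excited at only a few percent of its peak, and only roughly a tenth or less of its emission falls below 511 nm. Multiplying these gives leakage of around a percent or less, so YFP would need to be in large excess to matter. Here the levels are similar. In the other direction, 514 nm barely excites Cerulean, and sequential acquisition keeps its emission out of the yellow image.

Flavins also fluoresce under 440 nm light and could resemble cyan puncta. However, HEK293 autofluorescence in saline should be faint beside a well-expressed receptor. Cells without doxycycline would show that background, along with any leaky expression.

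I expect the yellow channel to show a crisp outline of each cell, and the cyan channel to show cytoplasmic puncta that spare the nucleus. The merge should show yellow rims surrounding separate cyan vesicles, with essentially no colocalization apart from occasional overlap where a vesicle lies within optical resolution of the membrane.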